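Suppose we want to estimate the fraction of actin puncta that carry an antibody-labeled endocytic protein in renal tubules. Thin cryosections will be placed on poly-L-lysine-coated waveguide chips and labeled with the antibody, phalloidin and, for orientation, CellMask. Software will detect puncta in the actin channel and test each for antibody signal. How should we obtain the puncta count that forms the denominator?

A waveguide excites most strongly at its surface, so the image records fluorescent deposits there as well as tissue. Phalloidin combined with CellMask can produce dense surface spots in the actin channel. We need no assumption about their cause, which is unknown.

Let N be the number of real puncta, M the number of those carrying the protein, and S the number of surface spots accepted by the software. We want M/N. If C surface spots happen to coincide with antibody signal, we instead measure

f = (M + C)/(N + S).

When C is small, the extra spots pull the fraction down. No established value of S is available to subtract, and excluding dots over tissue could remove part of N. Changing from Atto647N to Atto565 phalloidin does not eliminate S, since both give spots.

Phalloidin without the membrane dye does not give them, which removes S and C and returns M/N. It can also combine cleanly with antibody and nuclear labels. Therefore, keep co-staining for anatomical views, checked against single stains and bare chip, and calculate the fraction from sections without CellMask.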